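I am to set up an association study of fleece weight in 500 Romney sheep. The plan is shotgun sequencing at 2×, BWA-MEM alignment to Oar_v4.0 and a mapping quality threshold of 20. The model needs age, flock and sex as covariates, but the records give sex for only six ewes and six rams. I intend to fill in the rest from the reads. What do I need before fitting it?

My usual move would be to take Rx, the ratio of X to autosomal coverage, and label anything over 0.80 female and anything under 0.60 male. That could blank out most of my ewes. Under these mapping settings females run about a quarter below the expected 1.0, and males about a sixth below 0.5. If the association software drops rows with missing covariates, I could end up studying mostly rams.

So the twelve recorded animals must come first. From deduplicated, filtered reads, I'll divide each chromosome's count by its length. Rx is the X figure over the mean of the 26 autosomal figures. For its SE, I'll divide the X figure by each autosomal figure separately, take the standard deviation of the results and divide by √26. Then I'll plot all 500 with the twelve highlighted, looking for two distinct groups, one about twice as high as the other.

If the groups lie near 0.75 and 0.4, with the recorded animals where they belong, I'll try XX for Rx − 1.96 × SE > 0.65 and XY for Rx + 1.96 × SE < 0.50. Anything else stays undetermined. K-means with k = 2 could locate the centres, but only once I can see both groups, since it would happily cut a single sex in two.

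If they turn out to lie near 1.0 and 0.5, the conventional limits will do. If they are well separated but shifted by some other amount, I'll try two limits within that gap.

If the groups blur together, or a recorded ewe lands among the rams, I'll examine the labels and processing before assigning anything.

The sex column goes into the fleece model only when my chosen limits call all twelve correctly.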